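# Choosing target cells for HIV phagocytosis assays

**Which targets should I use with primary monocytes?**

Use infected primary CD4+ T cells to measure antibody-dependent phagocytosis by p24 flow cytometry. Antibody-treated CEM-NKr cells, familiar from cytotoxicity assays, give no measurable uptake even when about a third are infected, making active antibodies look inactive. With primary targets and an active IgA, roughly 10–20% of monocytes become p24-positive, against under 5% with irrelevant antibody. Results differ between labs, however, so check this on your own cells.

CEM-NKr cells may be too large to engulf, but that hasn't been shown. The targets could instead differ in surface properties or release of virions and fragments, so don't choose by size alone.

**How do I run the assay?**

1. Activate CD4+ T cells with phytohemagglutinin for 48 hours. Infect three million with HIV-1 JR-CSF (240 ng p24) for two hours, and use them three to four days later, when 10–40% are p24-positive.
2. Incubate 30,000 targets with antibody for 30 minutes at 37°C, starting with 0.05–1 µg/mL for a monoclonal. An active IgA can plateau near 0.5 µg/mL. Include matched irrelevant-antibody and no-antibody controls.
3. Label monocytes with 0.1 µM CellTracker Deep Red for 20 minutes at 37°C, then wash.
4. Add 90,000 monocytes to the targets for three hours at 37°C. Specific uptake takes about two hours to appear.
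5. Wash and stain surface CD3 to detect attached targets. Then fix in 4% paraformaldehyde, permeabilize, and stain p24.
6. Set the p24 gate on the no-antibody control. Specific phagocytosis is the percentage of labeled monocytes that are p24-positive with test antibody, minus that percentage with irrelevant antibody.

Ingested virions or fragments could also give a p24 signal, so image the monocytes before claiming whole-cell uptake.

**How far does this apply?**

The difference is known for primary monocytes with the JR-CSF strain and a few monoclonal antibodies. Whether it holds for macrophages, THP-1 effectors or other target lines isn't established. It gives no reason to abandon CEM-NKr in cytotoxicity assays.

Primary targets don't guarantee a signal. IgG can be weaker than matching IgA with monocytes, and can give nothing with neutrophils.

**How do I check my own system?**

Run both infected targets with the same monocytes, using known active, irrelevant and no antibody. If both beat background, use either. If only one does, use that one. If neither does, check antibody binding and monocyte Fc receptors (CD89 for IgA). If you can't run this comparison, use primary CD4+ T cells.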